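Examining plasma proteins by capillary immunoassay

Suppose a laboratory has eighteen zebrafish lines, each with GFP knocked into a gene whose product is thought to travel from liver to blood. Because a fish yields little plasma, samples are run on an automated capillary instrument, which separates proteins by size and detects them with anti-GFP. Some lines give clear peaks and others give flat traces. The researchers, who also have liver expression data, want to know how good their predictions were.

The fraction of lines giving a peak reflects both the quality of the predictions and the sensitivity of the assay. GFP can hinder folding or export, processing can cut it off, and background can hide a scarce protein. Conventional blots can miss half or more of real circulating proteins, and capillaries cannot repair a lost tag. That figure rests on little evidence, so measure your own.

1. Assemble at least five lines, preferably more, with comparable endogenous tags on independently established plasma proteins. Match the candidates' range of abundance, size and processing. This choice matters most, because abundant controls alone will probably flatter the assay.

2. Run them exactly as you run the candidates. Add untagged fish to reveal background and fish with intracellular GFP to reveal leakage.

3. Accept only repeatable peaks at the fusion's expected size that exceed leakage and are missing from untagged plasma. Label everything else inconclusive.

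4. Count the k detections among all n known proteins, keeping flat traces in the denominator. If k is zero, fix the assay before continuing.

5. Calculate sensitivity, s = k/n, and the miss rate, 1 − s. The 95% Wilson interval for s is [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84).

6. Multiply s by the number of candidates. If s were one half, eighteen correct predictions would yield only about nine detections. A count near the expectation fits a sound list, without confirming any unseen protein. A much lower count points to wrong predictions or controls that are easier to see.

7. Compare transcript levels between detected and undetected lines with a Mann–Whitney test. Plentiful mRNA does not by itself make a flat trace decisive.

Follow up important misses by enrichment or tagged overexpression in liver, remembering that overexpression shows only that a protein can reach the blood.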